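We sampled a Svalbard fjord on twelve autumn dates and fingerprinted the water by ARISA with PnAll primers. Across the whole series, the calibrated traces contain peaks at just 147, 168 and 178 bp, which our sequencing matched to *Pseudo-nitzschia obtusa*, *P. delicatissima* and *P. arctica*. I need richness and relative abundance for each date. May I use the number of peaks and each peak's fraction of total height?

Your traces contain only three sizes, all confirmed by sequencing as different *Pseudo-nitzschia* species, so you may. Arctic PnAll profiles go wrong when they include the 190 bp product of *Fragilariopsis oceanica*, or unknown peaks that might come from other genera. Such peaks can add false species and dilute the real ones' shares, but your series has neither kind.

For each date, take the peak count as richness and divide each height by the total. The resulting fractions describe the species' contributions to amplified ITS1 and need no further adjustment.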